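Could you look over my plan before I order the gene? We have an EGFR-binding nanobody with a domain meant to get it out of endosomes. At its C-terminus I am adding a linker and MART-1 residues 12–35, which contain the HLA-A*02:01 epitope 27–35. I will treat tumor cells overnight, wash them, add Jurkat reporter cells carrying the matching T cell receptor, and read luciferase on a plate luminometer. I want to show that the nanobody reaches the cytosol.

Order residues 12–51 instead. Your insert stops at the epitope's final anchor, so it could load surface HLA and light up the reporter without entering a cell. Sixteen native downstream residues block that loading and make presentation depend on a proteasomal cut. Avoid tails under seven residues, which appear to be removed poorly.

These lengths rest on one epitope and antibody platform, so also try endings at 42 and 48. Using 0.2–1 µM, keep the brightest fusion that is positive after 18 hours at 37 °C and negative after 3 hours at 4 °C.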